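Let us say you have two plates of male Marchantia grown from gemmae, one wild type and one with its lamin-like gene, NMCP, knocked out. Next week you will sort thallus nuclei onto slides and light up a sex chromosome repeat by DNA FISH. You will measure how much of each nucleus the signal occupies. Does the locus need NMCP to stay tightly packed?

Your answer hangs on the very first tube. Use the customary dose of formaldehyde, and you will see the repeat in wild type and nothing in the knockout. Use 0.1%, and there it is, looking loose and lying toward the interior.

Why? Perhaps crosslinks keep the probe out of mutant chromatin. Perhaps everything fades, and the diffuse signal goes first. We can act without resolving that. Never call a dark slide a deletion before probing chromosome spreads, and fix thalli from both plates in exactly the same way, at 0.1%.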